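Antibody-coated latex beads normally clump when mixed with Legionella pneumophila. For reasons still unknown, certain environmental isolates leave them unclumped and also grow without the normally essential cysteine, so routine confirmation rejects them although DNA testing identifies them. More generally, a checklist drawn from textbook examples removes the exceptions before anyone counts them.

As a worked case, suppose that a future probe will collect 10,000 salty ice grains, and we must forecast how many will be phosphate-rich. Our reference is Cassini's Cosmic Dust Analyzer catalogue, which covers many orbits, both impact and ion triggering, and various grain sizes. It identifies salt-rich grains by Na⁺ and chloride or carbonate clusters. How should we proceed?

Like the unusual isolate, a phosphate grain can fail two tests together. It lacks the clusters, and it loses the Na⁺ line whenever that ion triggers recording. It then apparently leaves the class, while chloride and carbonate grains stay, so the forecast would probably be nearly threefold too low.

No independent assay remains for these grains, so use only the impact-triggered spectra, about 36% of the class. With k phosphate-rich among N such spectra, forecast 10,000 × k/N. A raw estimate of 100 could thus become about 280. Because counts are small and equal triggering of subtypes is assumed, give an exact binomial interval and retain the raw forecast as the conservative case.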